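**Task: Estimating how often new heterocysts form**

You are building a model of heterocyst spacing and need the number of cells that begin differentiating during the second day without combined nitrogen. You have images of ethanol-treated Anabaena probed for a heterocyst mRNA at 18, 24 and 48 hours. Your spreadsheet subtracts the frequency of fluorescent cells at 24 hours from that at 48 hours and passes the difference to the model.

A cell fluoresces only when it both contains the message and admits probes. After lengthy ethanol treatment, heterocysts can lose labeling near 24 hours and regain it by 48, probably as their envelopes age. Your subtraction would count these older cells as new, inflating the rate.

Recount by appearance: reduced pigment indicates a proheterocyst, and an additional thick envelope indicates maturity. Estimate formation from those counts, allowing for filament growth. How many cells recover is unknown, and timing may vary by strain, so keep late samples and check entry with a ribosomal RNA probe.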